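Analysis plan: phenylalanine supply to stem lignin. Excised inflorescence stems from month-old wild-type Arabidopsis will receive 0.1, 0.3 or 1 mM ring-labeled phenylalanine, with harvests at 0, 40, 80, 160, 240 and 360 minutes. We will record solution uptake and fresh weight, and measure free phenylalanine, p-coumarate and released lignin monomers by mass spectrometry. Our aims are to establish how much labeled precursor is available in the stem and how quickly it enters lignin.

These data arise as transpiration draws solution past tissue that is actively making lignin. The base meets the feed first and appears to remove much of its phenylalanine. Free labeled phenylalanine and p-coumarate are therefore expected to be roughly 20–30 times lower above the first 2 cm, although their endogenous pools are uniform. Every analysis will accordingly be specific to stem position.

**Preparation.** Stems will be cut under water and fed in Murashige and Skoog medium with cauline leaves attached. Harvested tissue will be rinsed.

**Spatial pilot.** Labeled and unlabeled pools will be measured in successive 2 cm segments, with leaves, flowers and siliques assayed separately. We will do this at each dose, early and late, because the gradient's dependence on dose and time is not established.

**Calibration.** Upper-segment standards will center on one-twentieth of the basal labeled concentration. For six hours at 0.3 mM, this means a few nmol/g within a range of about 0.2–100, subject to pilot extracts. Unlabeled phenylalanine standards will cover tens of nmol/g.

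**Label budget.** Uptake rate × time × feed concentration will be reported solely as an upper bound. We will not derive free pools by subtracting assumed consumption. Feeding appears to accelerate consumption, and much of the label may go untraced, so that calculation can overstate upper pools by two orders of magnitude.

**Flux.** Each replicate will combine about ten basal 2 cm segments, since whole stems would mix well-labeled and barely labeled tissue. Flux will equal the slope of labeled released monomers against time, multiplied by our measured ratio of total lignin to released monomers.

**Interpretation.** We will plot both pool size and enrichment, labeled/(labeled + unlabeled), because enrichment can level off while pools still grow. Rates and monomer ratios will be compared across doses before any flux is described as native.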